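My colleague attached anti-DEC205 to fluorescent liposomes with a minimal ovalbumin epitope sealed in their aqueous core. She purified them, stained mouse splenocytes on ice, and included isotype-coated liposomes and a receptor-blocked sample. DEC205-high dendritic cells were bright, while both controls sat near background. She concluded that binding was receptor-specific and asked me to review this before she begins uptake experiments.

Her conclusion is sound. A minimal epitope can confuse this assay when it is coupled to the outside of an antibody, where it may bind dendritic cells itself, staining receptor-negative cells and resisting receptor blockade. Her peptide is sealed inside the liposomes and cannot touch the cell surface during staining. The isotype-coated particles and receptor block are therefore the right controls, and both support binding through DEC205. There is no reason to add free-peptide competition or lengthen the antigen. She should start the uptake experiments as planned.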